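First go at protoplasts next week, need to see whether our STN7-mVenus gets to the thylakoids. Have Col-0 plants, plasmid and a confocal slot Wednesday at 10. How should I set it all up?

Transfect on Tuesday at about 4 pm, which gives you 18 hours of expression. Use well-watered plants, 3 to 4 weeks old and not bolting, and practise the isolation on Monday if you can.

1. Beforehand, prepare clean plasmid at 1 µg/µL or more. Make W5 (154 mM NaCl, 125 mM calcium chloride, 5 mM KCl, 2 mM MES) and MMg (0.4 M mannitol, 15 mM magnesium chloride, 4 mM MES), both at pH 5.7.
2. On Tuesday morning, make 10 mL of 1.5% cellulase R-10 and 0.4% Macerozyme in 0.4 M mannitol, 20 mM KCl and 20 mM MES. Heat at 55°C for 10 minutes, cool, then add 10 mM calcium chloride and 0.1% BSA. Also make 40% PEG 4000 in 0.2 M mannitol and 100 mM calcium chloride.
3. Around 1 pm, sandwich ten leaves between autoclave tape on top and Magic tape underneath, then peel off the lower epidermis. Digest peeled side down for 60 to 90 minutes with gentle rocking.
4. Add an equal volume of W5, filter through 70 µm mesh and spin at 100 g for 2 minutes. Always use cut tips.
5. Rest in W5 on ice for 30 minutes, then resuspend in MMg at 200,000 cells/mL.
6. Gently mix 100 µL cells, 10 µL plasmid and 110 µL PEG. Include a no-DNA control and, ideally, a stromal fluorescent marker in a separate tube.
7. After 10 minutes, add 440 µL W5, spin and resuspend in 1 mL W5. Split each sample between two BSA-coated plates at 22°C, one at the plants' growth light and one in darkness. Check that the lights stay on overnight, because a thylakoid membrane protein can be imported in the dark yet stall in the stroma.
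8. On Wednesday, image in a glass-bottomed dish with a 63x water objective. Excite at 514 nm, collecting mVenus at 525 to 560 nm and chlorophyll at 660 to 720 nm.

STN7 is enriched in unstacked thylakoids, so expect signal between and around the bright grana rather than a perfect chlorophyll overlay. It may not need light, but if it shifts towards the chlorophyll in light while the stromal marker doesn't, go by the lit plate. If it looks like the stromal marker in both, an anti-GFP blot of thylakoid and soluble fractions will distinguish them.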